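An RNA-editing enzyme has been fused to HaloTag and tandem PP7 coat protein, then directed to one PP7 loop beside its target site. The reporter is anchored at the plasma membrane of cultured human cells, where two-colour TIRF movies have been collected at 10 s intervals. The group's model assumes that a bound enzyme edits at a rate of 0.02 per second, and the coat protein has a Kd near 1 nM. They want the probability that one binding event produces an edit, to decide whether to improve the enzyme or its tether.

A bound enzyme either edits, at rate k, or leaves, at rate 1/τ, where τ is its mean dwell. The probability that editing comes first is

P = k/(k + 1/τ) = kτ/(1 + kτ).

Everything therefore depends on τ. The affinity suggests minutes, and assuming 300 s gives P ≈ 0.86. In cells, however, tandem PP7 coat protein stays about 3.6 s, which gives P ≈ 0.07.

The existing movies cannot distinguish these cases reliably. With frame interval Δ, a molecule survives to the next frame with probability exp(−Δ/τ), about 6% here. Because the loop is repeatedly reoccupied, consecutive bright frames usually show different molecules. Bridging dark frames lengthens the false event further. Obtain τ as follows.

1. Keep the single loop, since visits to several loops overlap. Label with about 1 nM Halo ligand so that individual arrivals stand apart.
2. Choose Δ ≤ τ/10. Start with 100 ms exposures every 0.3 s and adjust after a pilot.
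3. Divide each trace into on and off periods with minimal bridging. Keep visits whose start was seen and whose duration t reaches the detection limit t₀.
4. Exponential visits have no memory, so estimate τ ≈ Σ(t − t₀)/D, where D is the number of observed departures. Visits cut short by the end of a track contribute time but no departure. Check that the distribution is roughly exponential.
5. Bleaching adds to the observed loss rate, so repeat at several laser powers. Also test a loop with about tenfold weaker affinity. Stable dwell across powers, shorter mutant visits and a still-visible RNA justify treating loss as dissociation.
6. Insert the measured τ into P.

Confirm recruitment separately with 100 nM ligand, counting mRNAs with at least one 8 s colocalisation in 5 min of frames taken every 2 s. That threshold discards about nine visits in ten, so keep it out of step 4.

The 3.6 s value comes from one construct in one cell line, and the enzyme may alter it. If it holds, a longer-lived tether would substantially raise the yield per visit.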